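Small eyes, low weight, poor survival: mice homozygous for one conditional Atf4 allele resemble knockouts before anyone deletes the gene. I've been reading how the inserted cassette spoils a splice site. Since these animals are the controls, the actual deletion appears to accomplish nothing.

My yeast reading has a similar twist. An hour at 37°C, intended to switch off a temperature-sensitive protein, can stop even normal cells from forming stress granules properly, perhaps by inducing chaperones. A defective mutant no longer stands out. Both times, preparing the control produces the defect being sought.

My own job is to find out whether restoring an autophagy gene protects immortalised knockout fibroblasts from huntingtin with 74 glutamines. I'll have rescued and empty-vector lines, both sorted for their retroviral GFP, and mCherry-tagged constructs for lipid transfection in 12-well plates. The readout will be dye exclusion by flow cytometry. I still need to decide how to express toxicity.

My instinct is to divide by short-repeat huntingtin or mCherry. But overexpression is my hour at 37°C, imposed on control and test alike, and the empty vector could be my cassette. Proteostasis-deficient cells may die from short-repeat huntingtin, and a GFP vector can leave them sensitive even to the tag. With only the knockout's denominator lowered, I'd underestimate its vulnerability and might miss the rescue entirely.

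I can't drop overexpression, so I need a baseline without it. Each line gets reagent without DNA, mCherry, short-repeat and expanded wells, read at 48 hours. I'll include wild-type and untransduced knockout cells to expose any vector effect. Then I'll normalise all three constructs to their line's reagent-only wells. If mCherry falls short of one anywhere, I'll keep that denominator and plot the controls beside the expanded protein.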